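A β-galactosidase fusion is meant to show how strongly a bacterial promoter is switched on. Under oxidants it can understate induction, probably because they inactivate the enzyme or impair its synthesis. Measuring messenger RNA avoids those later steps.

HIM-3 staining is meant to identify worm germ cells entering meiosis. One double mutant enters without any detectable HIM-3, for unknown reasons, and independent signs are needed to reveal it. Both cases show a signal fading while the process continues.

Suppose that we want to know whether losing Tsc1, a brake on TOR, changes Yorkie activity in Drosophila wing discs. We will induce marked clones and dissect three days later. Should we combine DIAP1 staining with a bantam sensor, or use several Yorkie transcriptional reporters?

Look for steps between the event and its indicator. If the perturbation can interfere there, a weak signal need not mean a weak event.

| Part | Bacteria | Worm | Disc |
|---|---|---|---|
| Perturbation | Oxidant | Double mutation | Tsc1 loss |
| Process | Transcription | Meiotic entry | Yorkie activity |
| Indicator | Enzyme activity | HIM-3 | DIAP1 and bantam |
| False reading | Weak induction | No entry | Yorkie inhibited |

The match is one of pattern, since the disc mechanism is unknown. Agreement among markers settles the worm case, but DIAP1 and bantam both oppose cell death and may not be independent witnesses.

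Learn that TOR hyperactivation lowers both with no detectable loss of Yorkie activity. Choose the reporters: fj-lacZ, ex-lacZ and a minimal diap1 enhancer, each checked against Yorkie knockdown. If readouts disagree, measure enhancer binding by chromatin immunoprecipitation, with IgG, unrelated-locus and knockdown controls. Learn the reverse case too. TOR inhibition makes pouch Yorkie more nuclear and less phosphorylated while binding and transcription fall, so read localization only alongside reporters.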